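A supporting ingredient can redirect an experiment when it is plentiful enough for its minor chemistry to count.

Pyridine is the customary solvent for joining sugars to alcohols through phosphate. With reactive sugars, the solvent itself attacks, displacing the activated phosphorus group and wasting material as a sugar–pyridinium salt.

Detergent keeps membrane proteins dissolved for spectroscopy. It can also break a cysteine's contact with bound heme, possibly by parting subunits, so that the spectrum reveals too few contacts. Neither ingredient is merely a medium.

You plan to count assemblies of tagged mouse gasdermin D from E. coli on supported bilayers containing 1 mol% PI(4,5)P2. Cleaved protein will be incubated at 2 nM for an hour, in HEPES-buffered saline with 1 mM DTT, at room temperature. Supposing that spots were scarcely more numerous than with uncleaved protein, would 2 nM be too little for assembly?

Look for whatever is abundant and never varied, since its side effects will pass for properties of the sample.

| Helper | Possible casualty | False verdict |
|---|---|---|
| Pyridine | Sugar–phosphate link | The sugar cannot couple |
| Detergent | Heme contact | The contact never existed |
| DTT | Membrane binding | The protein is too dilute |

The conclusion would be premature. At nanomolar protein, 1 mM DTT can suppress stable membrane association, although findings vary between laboratories and the mechanism is uncertain. Solvents and detergents can be swapped, but here TCEP and 2-mercaptoethanol share the problem.

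Omit reductant, and check the effect against a sample containing 1 mM. Measure spot density before size, because uninserted protein can wash away unseen. Bacterially made protein may also be S-acylated already, so run a hydroxylamine capture assay before trying to protect its cysteines.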